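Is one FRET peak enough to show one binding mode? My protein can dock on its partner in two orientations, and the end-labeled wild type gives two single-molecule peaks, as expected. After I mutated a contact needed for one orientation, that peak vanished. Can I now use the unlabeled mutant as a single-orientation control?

Not yet, because you tested the mutation and dye together. Even an end label can destabilize one orientation, sparing enough for a wild-type peak but hiding it once a weak mutation is added. Without dye, that orientation could remain the majority.

Measure the mutant itself, with and without label, in one independent assay, such as single-molecule pulling if the orientations differ mechanically. Calculate f/(1−f) for each, where f is the targeted orientation's fraction. The labeled-to-unlabeled ratio is the dye's bias. Your control is valid only if the unlabeled f is negligible.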